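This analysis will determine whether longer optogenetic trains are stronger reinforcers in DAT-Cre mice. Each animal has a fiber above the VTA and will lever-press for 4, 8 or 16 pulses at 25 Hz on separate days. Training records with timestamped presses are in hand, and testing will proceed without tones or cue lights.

Because immediate re-arming can push every train to maximal pressing speed, we will compare it with a 1 s lockout from train offset. We will test the within-subject train-by-lockout interaction on square-rooted press counts from each 10-minute block's final half.

Laboratories disagree, so a pilot will confirm the wait: 3 s can suppress mouse responding, although rats can sustain 20 s intervals. We will also pilot random ratios of 5–10, watching for collapse. Their support comes from separating frequencies in rats and may not extend to durations.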